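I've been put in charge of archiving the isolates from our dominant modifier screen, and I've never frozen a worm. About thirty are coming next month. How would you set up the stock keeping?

Freeze every isolate as soon as it grows up, before outcrossing, and again afterward. Dominant modifiers may arrive heterozygous and can be lost during passaging, so start plates from animals showing the phenotype and record whether they breed true.

- Grow two or three clean 6 cm plates per isolate until freshly starved, with plenty of L1s and L2s, which survive best.
- Wash off in about 2.5 ml of S buffer, add an equal volume of sterile 30% glycerol in S buffer, and fill four cryovials with 1 ml each.
- Put them in a foam box at minus 80 °C overnight, because slow cooling is essential.
- After a week, thaw one onto a seeded plate. Keep the live culture until the survivors' offspring show the phenotype.
- Split the remaining vials between two freezers, ideally one with liquid nitrogen, and refreeze before using the last.

Give each isolate a permanent strain and allele number. In a shared spreadsheet, record its screen pool, phenotype, penetrance, outcrosses, freeze date, vial positions and thaw result. Freeze the unmutagenized parent too, and save a pellet of everything at the first freeze for sequencing. Keep that earliest material even if the line later breeds true, since an apparently dominant F1 can owe its phenotype to two heterozygous recessive mutations, one of which may later be lost unnoticed.

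Lines that never breed true may be homozygous lethal or sterile, so freeze them as enriched mixtures and balance them later. Practice on wild type this month, then handle the isolates in batches of ten.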